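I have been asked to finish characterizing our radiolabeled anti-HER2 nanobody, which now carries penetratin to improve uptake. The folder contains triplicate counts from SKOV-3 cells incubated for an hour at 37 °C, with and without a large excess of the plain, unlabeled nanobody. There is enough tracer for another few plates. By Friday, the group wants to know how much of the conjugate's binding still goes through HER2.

The natural first move is to subtract blocked from total and call the remainder HER2 binding. But that assumes the competitor acts only at HER2. With penetratin on the tracer, excess plain nanobody can also lower binding to cells lacking the receptor. I can't even write "at least this much," because that effect inflates the difference while incomplete competition shrinks it.

What I need most is HER2-negative cells, ideally a SKOV-3 knockout, both with and without competitor. I'll match cell amount, concentrations, time and temperature, and express everything as percent of added activity. My estimate will be the drop on SKOV-3 minus the drop on the negative cells, carrying the errors from all four means.

Labeled plain nanobody goes alongside, and should block almost fully and barely bind the negative cells. If the conjugate's blocked value stays higher on SKOV-3, I'll titrate competitor on both lines and call the estimate approximate. The correction rests on limited evidence and is unvalidated, so these checks matter. Until then, the existing counts show only "blockable binding."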